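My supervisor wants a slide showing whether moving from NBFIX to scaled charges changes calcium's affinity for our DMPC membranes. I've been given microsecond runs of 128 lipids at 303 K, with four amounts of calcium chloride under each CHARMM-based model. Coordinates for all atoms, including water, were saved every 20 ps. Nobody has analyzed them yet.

Most people would start by superimposing the calcium density curves, and I nearly did. But two matching peaks could contain quite different things. With NBFIX, an ion can linger among the headgroups while keeping its water shell, so depth alone would make the affinities look too similar.

I need to ask which ions actually touch DMPC. For each snapshot, I'll mark a calcium as bound if any phosphate or ester carbonyl oxygen lies within 0.325 nm, allowing for periodic boundaries. That distance should match the first radial distribution minimum in both models. Each marked ion contributes one to the total, and the time average divided by 128 is my vertical axis.

The horizontal axis is the calcium left in solution, which is 55.5 M multiplied by ions per water far from the membrane. Using the amount added would ignore depletion.

Before trusting the eight points, I'll look for repeated binding and release. I anticipate fewer, briefer contacts with NBFIX, though I wouldn't carry that prediction over to phosphatidylserine.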